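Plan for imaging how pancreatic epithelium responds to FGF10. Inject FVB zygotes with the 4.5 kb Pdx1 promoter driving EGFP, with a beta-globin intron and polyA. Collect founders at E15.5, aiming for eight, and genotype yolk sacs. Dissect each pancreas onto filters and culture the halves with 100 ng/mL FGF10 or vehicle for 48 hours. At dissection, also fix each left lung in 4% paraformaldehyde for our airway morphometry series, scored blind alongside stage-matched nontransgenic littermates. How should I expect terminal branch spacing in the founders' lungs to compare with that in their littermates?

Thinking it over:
FGF10 is a major driver of airway branching, so I should trace whether it can ever reach these lungs. It cannot, because each left lung goes into fixative at dissection and only the pancreatic halves meet the growth factor afterward. Any difference would have to arise in the embryo.

Could the construct produce one? The Pdx1 promoter is active mainly in pancreas, duodenum and nearby posterior foregut, whereas the lung buds from a more anterior territory. It drives only EGFP, and the beta-globin intron and polyA supply processing signals without encoding a hormone or other secreted product. A large array might burden pancreatic cells somewhat, but an E15.5 embryo depends on the placenta for its nutrition, and I see no credible route from that burden to altered airway spacing.

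Integration is another possibility, since an insertion could disrupt a branching gene or pick up a lung enhancer. Each founder has its own insertion, however, normally on one chromosome copy and often in only some cells. Stray EGFP in the lung should be largely harmless. An unlucky site might give me one odd animal, but eight independent events should not push the group in a common direction.

Developmental delay is the likeliest imitation of a branching phenotype, because injection and embryo transfer can slow development, and a slightly younger lung has fewer, more widely spaced tips. Yet the nontransgenic littermates also came from injected zygotes, were transferred into the same recipients and are matched for stage. Their lungs go through the same fixation and blind scoring, so shrinkage and scorer expectations should not separate the groups either.

I therefore expect terminal branch spacing in the founders to be indistinguishable from that in their littermates, within ordinary variation between embryos. Eight founders could not exclude a very small shift, but with no mechanism pointing to one, I am quite sure of the forecast. The lungs can go into the morphometry series without any extra controls.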